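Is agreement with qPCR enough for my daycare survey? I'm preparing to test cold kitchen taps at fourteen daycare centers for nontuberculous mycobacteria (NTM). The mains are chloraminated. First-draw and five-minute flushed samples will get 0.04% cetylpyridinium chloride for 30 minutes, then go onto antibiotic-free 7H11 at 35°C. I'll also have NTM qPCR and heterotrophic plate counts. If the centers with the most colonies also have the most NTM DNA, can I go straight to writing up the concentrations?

No. qPCR measures DNA in the water and cannot tell you what a colony is. In one chloraminated city system tested with your culture recipe, MALDI-TOF mass spectrometry confirms fewer than a tenth of first-draw isolates from the highest-count taps as NTM, and those very taps have the most NTM DNA. Buildings there with much lower counts give mostly NTM. Your network may or may not match, but if it does, your top figures would exceed confirmed NTM tenfold or more despite the agreement.

Don't use the heterotrophic counts to choose which plates to examine, either. They measure general bacterial load and aren't an established predictor of this problem.

Begin with an acid-fast stain, which marks mycobacteria and a few relatives. Take around 20 random colonies from first-draw plates and another 20 from flushed plates, and include a known NTM control. Flushed taps can also give mostly unconfirmed colonies. If almost everything stains, identify a few, and keep your count if they prove to be NTM. For any other outcome, do this:

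1. Select at least 10% of the colonies from each sample. Number them and draw at random, so appearance doesn't guide you.
2. Identify them by MALDI-TOF after bead extraction, with a mycobacterial library and a minimum Bruker Biotyper score of 1.6.
3. Stain whatever has no match, and sequence hsp65 or rpoB if it is acid-fast.
4. Work out colony count × (NTM isolates ÷ isolates analyzed) for each sample separately.

Should many colonies fail to stain, try an antibiotic-containing medium in parallel first, checking its NTM recovery before relying on it.

Avoid telling a center that NTM are scarce because its adjusted number is small, as that number includes only what you could grow and name. Write up raw counts, adjusted counts and qPCR in separate columns, and state how many picks stayed unidentified or didn't regrow.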